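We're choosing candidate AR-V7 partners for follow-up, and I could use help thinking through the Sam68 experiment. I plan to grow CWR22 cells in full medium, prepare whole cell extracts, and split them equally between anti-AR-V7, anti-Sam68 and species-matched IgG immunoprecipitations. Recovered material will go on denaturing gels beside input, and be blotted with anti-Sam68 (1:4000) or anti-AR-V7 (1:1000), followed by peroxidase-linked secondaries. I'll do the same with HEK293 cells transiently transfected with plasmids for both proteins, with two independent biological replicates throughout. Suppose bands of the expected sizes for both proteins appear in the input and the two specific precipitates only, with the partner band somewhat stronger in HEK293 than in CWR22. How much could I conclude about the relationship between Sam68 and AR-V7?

If either protein simply stuck to beads or immunoglobulin, it should also appear in the species-matched IgG precipitate, which receives the same amount of extract. Those lanes are clean. Recovery also works in both directions with different antibodies, so nonspecific capture is an unlikely explanation.

The CWR22 result carries the most weight because it involves endogenous proteins in prostate cancer cells. HEK293 reproduces the association in a second background. Its somewhat stronger partner band is expected with overexpression and does not imply tighter binding. Two biological replicates are reasonable for this qualitative finding.

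Co-immunoprecipitation recovers whole complexes, so the link could be direct contact or could run through another protein or nucleic acid, and it does not reveal what the association does.

You could conclude that Sam68 and AR-V7 specifically associate in extracts of both cell types, including at endogenous levels in CWR22. That is good grounds for putting Sam68 on your follow-up list.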